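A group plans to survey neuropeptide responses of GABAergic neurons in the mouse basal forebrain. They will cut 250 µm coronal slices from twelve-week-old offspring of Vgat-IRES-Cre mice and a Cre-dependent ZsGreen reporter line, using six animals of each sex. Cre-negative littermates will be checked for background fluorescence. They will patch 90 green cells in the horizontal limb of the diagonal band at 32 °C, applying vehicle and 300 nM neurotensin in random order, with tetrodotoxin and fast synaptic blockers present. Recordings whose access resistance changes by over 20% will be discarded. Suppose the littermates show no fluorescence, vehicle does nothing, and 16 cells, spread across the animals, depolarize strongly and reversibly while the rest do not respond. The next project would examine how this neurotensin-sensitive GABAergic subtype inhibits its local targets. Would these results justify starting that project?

A strong, reversible depolarization that vehicle does not reproduce is unlikely to reflect drift or perfusion, particularly with randomized order and a limit on access resistance. Tetrodotoxin and synaptic blockers make a direct action likely, and the spread across animals argues against one unusual preparation. The 16 responses can be accepted as real.

Calling these cells a GABAergic subtype, however, rests entirely on their being green. Dark littermates exclude reporter expression without Cre, but say nothing about which cells made Cre, or when. Recombination is permanent, so a neuron that expressed Vgat at any point in development will still be green at twelve weeks, whatever transmitter it now mainly uses. That matters in the horizontal limb of the diagonal band, where GABAergic neurons lie among cholinergic neurons. Many of those cholinergic cells express Vgat during development or alongside their cholinergic machinery in adulthood, so this cross can label them too, although results on how often it does so differ between labs.

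Could they account for as many as 16 of 90 cells? A share of 18% is plausible, especially since large cell bodies are inviting targets for patching. Moreover, basal forebrain cholinergic neurons carry neurotensin receptors and are strongly excited by the peptide. A labelled cholinergic minority among unresponsive GABAergic neurons would produce exactly this sharp division, in both sexes, and would pass every control described.

The next project would then be studying a familiar cholinergic response under the wrong name. The cells might release some GABA, but their local effects could be dominated by acetylcholine, including excitation of neighbours that in turn inhibit other cells. Even finding inhibitory currents would therefore not establish the proposed subtype.

These results do not yet justify that project. The responders are more likely than not to be cholinergic, although the recordings cannot settle it. The group should first repeat a modest series with biocytin fills and stain both responders and nonresponders for choline acetyltransferase. If the responders are negative while nearby cholinergic cells stain well, the study of local inhibition will have a reasonable foundation.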